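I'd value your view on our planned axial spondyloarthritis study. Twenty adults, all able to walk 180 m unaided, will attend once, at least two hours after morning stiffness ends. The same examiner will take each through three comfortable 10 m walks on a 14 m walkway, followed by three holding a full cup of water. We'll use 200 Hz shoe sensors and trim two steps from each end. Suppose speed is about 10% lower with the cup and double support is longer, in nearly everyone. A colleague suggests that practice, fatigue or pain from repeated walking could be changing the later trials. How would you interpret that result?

The cup walks always come last, so anything that drifts during the session is mixed in with the cup effect. The question is whether that drift could plausibly amount to 10%, which is roughly 0.1 m/s, in nearly everyone.

Take practice first. Comfortable walking is already thoroughly learned, and people settling into a test usually hold their pace or speed up slightly. Getting used to the cup should also make them faster. Both would shrink the difference you see.

Fatigue and pain push in the right direction, so how much walking is involved? Six passes of the 14 m walkway come to 84 m, and only 42 m precede the first cup trial. That is a little over a minute of walking in total, at a self-chosen pace and broken into short bouts, for people who can all manage 180 m unaided. You are also testing well clear of morning stiffness, and inflammatory back pain tends to ease with gentle movement. Someone with a painful hip or heel might slow a little, but that wouldn't produce a sizeable change across almost the whole group. You'll see this in the individual trials anyway, where I'd expect a step between walks three and four, with little decline before it.

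The cup, on the other hand, is a ready explanation. Avoiding a spill takes attention, restricts arm swing and rewards smooth trunk movement, so people shorten their steps and spend longer on both feet. Double support naturally lengthens as speed falls, so the two findings are best viewed as parts of the same adjustment.

I'd interpret this as a real dual-task cost of carrying the water. Your participants adopt a slower, more cautious gait, losing about a tenth of their speed, and trial order is very unlikely to account for it.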